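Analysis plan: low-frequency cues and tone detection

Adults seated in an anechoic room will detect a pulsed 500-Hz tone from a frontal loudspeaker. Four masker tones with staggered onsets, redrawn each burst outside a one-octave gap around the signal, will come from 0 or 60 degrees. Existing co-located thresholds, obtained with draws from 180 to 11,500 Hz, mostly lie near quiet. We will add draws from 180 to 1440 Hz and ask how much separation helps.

We will allow for co-located thresholds rising about 20 dB. Density predicts only 4 dB, but confining the tones around the signal largely removes easy segregation. Because this allowance is provisional, staircase starts and ceilings will be set above each listener's threshold with otherwise identical maskers within a third of an octave of 500 Hz.

Ranges will be interleaved and thresholds reported relative to quiet. We expect less spread among listeners after narrowing. Release will be co-located minus separated threshold within each range, with small values flagged as floor-limited wherever the baseline approaches quiet.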